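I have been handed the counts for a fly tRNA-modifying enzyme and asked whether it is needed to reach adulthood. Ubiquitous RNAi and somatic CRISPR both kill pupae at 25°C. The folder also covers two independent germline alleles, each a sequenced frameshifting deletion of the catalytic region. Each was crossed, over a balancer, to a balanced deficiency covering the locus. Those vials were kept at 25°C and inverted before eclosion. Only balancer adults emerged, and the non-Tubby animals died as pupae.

My first question is what the claim would rest on. Pupal death is a generic outcome, and a hairpin and a set of guides can each cause it for unrelated reasons. Their agreement would leave me uncertain if no null had been examined. But the deficiency crosses are a direct test of nulls, and those animals die at the same stage and temperature. I can analyze this as an ordinary lethal gene.

First, I will tabulate adults by genotype, keeping the two alleles separate. Both parents carry the same balancer, whose homozygotes die, so viable hemizygotes would make up one third of the adults.

Second, I will calculate the expected number of hemizygotes as half the number of balancer adults. Relative viability is the observed number divided by that expectation. I will run an exact binomial test against one third and give a confidence interval for the proportion, since a count of zero means little without the total.

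Third, I will report the heterozygous classes alongside them. Their survival shows that one copy of either the allele or the deficiency is tolerated. Using two independent alleles over a separately derived chromosome also makes a stray recessive lethal an unlikely explanation.

Fourth, I will state the stage of death from the non-Tubby pupae. The vials were inverted, so I am not mistaking adults lost in the food for animals that never emerged.

Finally, I will write that the gene is required for survival to adulthood at 25°C, leading with the hemizygotes and citing both knockdowns as support. A genomic rescue would be a welcome addition. There is no reason to put the hairpin or guides into the null background, because that experiment explains why a knockdown is sick when the null is healthy. My nulls die too, so I will draft the result today.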